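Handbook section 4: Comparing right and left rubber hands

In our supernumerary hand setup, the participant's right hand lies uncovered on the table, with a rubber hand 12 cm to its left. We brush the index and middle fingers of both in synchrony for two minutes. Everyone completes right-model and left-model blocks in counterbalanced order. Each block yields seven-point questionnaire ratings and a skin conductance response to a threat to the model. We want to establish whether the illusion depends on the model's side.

1. Keep separate scores for rubber-hand ownership, owning two hands, duplicated touch and real-hand disownership. A left model can lose ownership while touch on both hands stays strong, so merging these scores can conceal the effect.
2. Register ownership as primary, including "The rubber hand felt like mine." This wording applies fairly to either model.
3. Compare ownership between blocks by paired t-test, since each participant serves as their own control.
4. Retain left-model blocks with high touch ratings. These are expected, and they indicate neither ownership nor a failed control.
5. Before reporting a dissociation, test each person's ownership drop minus their touch drop against zero across the group. One significant result beside a nonsignificant one is insufficient.
6. Use an equivalence test before calling touch unchanged, because the evidence is sparse and a small decline remains possible.
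7. Compare threat responses between blocks to check ownership independently of wording. Book about 50 participants for this, roughly twice what the ratings need, because the physiological effect is smaller.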